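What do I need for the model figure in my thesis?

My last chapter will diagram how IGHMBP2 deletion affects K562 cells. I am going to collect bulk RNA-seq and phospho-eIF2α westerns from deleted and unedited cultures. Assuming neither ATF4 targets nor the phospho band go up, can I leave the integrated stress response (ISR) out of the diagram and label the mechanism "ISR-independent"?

ATF4 translation readouts can go up while its target transcripts and phospho-eIF2α look unchanged, and that is just what happens in IGHMBP2-deleted K562 cells. Your two negatives would not justify the label.

Before drawing anything, put a dual-color reporter into unedited cells and several clones. It should express mApple downstream of ATF4's upstream open reading frames (uORFs), plus independent EGFP. Make sure thapsigargin turns it on. Split every line between DMSO and 500 nM ISRIB, which inhibits the ISR, for 24 hours. Collect flow data on four days, express median red/green relative to each day's unedited DMSO control, and test the genotype-by-treatment interaction on the logs. Add back TagBFP-tagged IGHMBP2 too, using plain TagBFP for comparison.

Faint, continuous eIF2α phosphorylation is the leading interpretation of a higher ratio. Changed uORF reinitiation and reduced GFP translation are still possible, so look at each channel.

If red itself rises and both ISRIB and add-back significantly narrow the gap, draw a dashed arrow marked "consistent with a mild ISR." Leave "ISR-independent" off the figure.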